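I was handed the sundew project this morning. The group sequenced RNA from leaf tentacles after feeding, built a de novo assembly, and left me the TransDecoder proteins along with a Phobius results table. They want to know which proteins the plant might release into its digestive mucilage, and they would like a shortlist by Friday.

I could just filter on the signal peptide column, but that assumes the first residue of each protein is right. Nobody has verified that. If TransDecoder started too early, a real signal peptide will sit too far in, and Phobius may have scored it as a membrane helix. I would be throwing away digestive enzymes.

So I need the negatives with an early helix, 5′-partial entries included. I will try helices beginning within 70 residues, although that cutoff is unvalidated and I should raise it if recoveries persist near the boundary. From each helix I will walk back to the nearest methionine, make it residue one, and note what I removed. Without a methionine, the case stays unresolved.

Then I will repeat Phobius. Only sequences that gain a signal peptide join the existing positives, with a flag. Filtering out remaining helices comes last.

Could I be disguising real anchors this way? I could, so I will compare the new starts with plant homologs, look for conservation in the removed pieces, and check cleavage sites with SignalP.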